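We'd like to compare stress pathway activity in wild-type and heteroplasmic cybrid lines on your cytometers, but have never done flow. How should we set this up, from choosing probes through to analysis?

I'd start with a small pilot measuring ATF4 in fixed cells, since mitochondrial dysfunction often activates the integrated stress response, plus mitochondrial dyes in separate live samples. Book training first so we can match probes to lasers.

For ATF4, fix in 4% formaldehyde for 15 minutes, permeabilise in cold 90% methanol, and use a flow-validated antibody. Four hours of 300 nM thapsigargin, with and without ISRIB, checks that a strong response is detectable. If separation is poor, use a western blot or qPCR for ATF4 targets.

These assays may all miss mild, chronic activation. If the lines look alike, measure ATF4 translation by flow with a red ATF4 upstream open reading frame reporter, normalised to separately expressed GFP. Check both colours, since falling GFP also raises the ratio. Confirm that ISRIB and, if feasible, lowering the mutant load reverse any increase over wild type.

For membrane potential, use 20 nM TMRM for 30 minutes at 37°C, with FCCP as the depolarised control. For mitochondrial oxidants, use 1 µM MitoSOX for 20 minutes, with antimycin A as the positive control. Keep these dyes and the red reporter in separate samples because their emissions overlap.

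Match confluence and medium, especially glucose, pyruvate and uridine, and save a pellet to check heteroplasmy, which drifts. Bring about 500,000 filtered cells per tube with a viability dye (fixable for ATF4), plus unstained cells from each line and single-stain controls.

Gate on cells, singlets, then live cells, recording at least 10,000 with identical settings. Compare background-subtracted medians across three or more independent cultures, checking whether cell size or mitochondrial mass explains any difference. Look at the histograms too, as heteroplasmy can produce a stressed subpopulation that medians hide.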